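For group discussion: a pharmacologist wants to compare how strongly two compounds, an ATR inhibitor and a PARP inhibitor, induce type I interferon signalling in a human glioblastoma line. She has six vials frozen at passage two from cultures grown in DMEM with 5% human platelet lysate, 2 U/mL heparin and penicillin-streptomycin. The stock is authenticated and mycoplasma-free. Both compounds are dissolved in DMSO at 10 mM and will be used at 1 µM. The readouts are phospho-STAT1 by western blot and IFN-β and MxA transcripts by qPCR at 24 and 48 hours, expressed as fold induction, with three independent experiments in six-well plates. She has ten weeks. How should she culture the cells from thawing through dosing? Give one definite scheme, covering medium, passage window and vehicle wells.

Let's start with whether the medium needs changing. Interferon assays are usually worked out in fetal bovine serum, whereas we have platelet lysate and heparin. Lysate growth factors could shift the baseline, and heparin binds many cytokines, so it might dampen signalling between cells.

Would our planned controls reveal either effect? Every well would contain both supplements, so a resting culture and an already stimulated one would each give a vehicle value of one. Only cells in another medium could tell them apart, and with ten weeks we can afford that comparison.

No argument from the ingredients tells us which way it will come out. Experiments on glioblastoma cells grown in lysate with heparin indicate that the medium itself can raise phospho-STAT1 and the IFN-β and MxA transcripts. This may not hold for every line or product, and heparin's share is unknown, but it is enough to make serum our choice.

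We thaw into the familiar medium and, at the first split, transfer to DMEM with one lot of 10% fetal bovine serum and penicillin-streptomycin, without heparin. We keep one flask in lysate and, after two or three passages, compare unstimulated cells at equal density, normalising both to the serum sample. Once the serum baseline is low and a STING agonist clearly raises it, we run three independent experiments at passages six to nine, with cells still subconfluent at harvest. Both drugs go in at 1 µM, and each time point has its own vehicle wells containing serum medium and 0.01% DMSO.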